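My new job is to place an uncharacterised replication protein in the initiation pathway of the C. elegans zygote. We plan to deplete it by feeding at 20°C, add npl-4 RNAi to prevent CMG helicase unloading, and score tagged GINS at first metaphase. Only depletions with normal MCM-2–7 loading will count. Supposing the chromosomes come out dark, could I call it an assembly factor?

Most people would ask about failed licensing, but the MCM loading requirement excludes that.

What bothers me is the unwatched stretch between the event and the measurement. Given time, states that began quite differently can end up looking alike. Silenced yeast chromatin strongly resists an induced polymerase at two hours, yet looks nearly open after continuous exposure, possibly because brief openings add up.

Here all of S phase goes unseen. Blocking the normal unloading route doesn't guarantee that a helicase which never started will stay put. Indeed, without the activator SLD-2, GINS is recruited but little remains in mitosis. Inactive CMG may be less stable, though that is unproven. I could easily misfile an activator.

So dark mitotic chromosomes would leave both assembly and activation open. I'll deplete without npl-4 RNAi and record the female pronucleus from the end of meiosis II through decondensation, which either defect delays. I'll compare chromosomal GINS with the nucleoplasm, setting thresholds from untreated embryos, cdc-45 RNAi for failed assembly and mcm-10 deletion for slow activation. A delay without chromosomal GINS means failed assembly, provided nuclear GINS is normal. A delay with persistent GINS points to activation, and I'll then confirm that CDC-45 is also bound.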